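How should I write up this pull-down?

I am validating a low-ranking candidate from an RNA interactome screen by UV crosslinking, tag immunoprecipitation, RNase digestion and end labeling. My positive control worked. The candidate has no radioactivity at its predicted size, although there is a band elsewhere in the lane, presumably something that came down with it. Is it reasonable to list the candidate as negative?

Not yet, because that band could be a minor form of your candidate. Overlay a long tag exposure of the same membrane, and check that the label needs UV and that both signals vanish in untagged cells. Score every matching species as background-corrected radioactivity over its own unsaturated tag signal.

Before claiming a subpopulation, exclude proteolysis in the extract, particularly if the band runs fast. Vary lysate incubation time, add inhibitors or tag the opposite end. Seeing the species without UV doesn't prove it existed in cells. Nor does a blank main band exclude binding, since labeling efficiency can differ.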